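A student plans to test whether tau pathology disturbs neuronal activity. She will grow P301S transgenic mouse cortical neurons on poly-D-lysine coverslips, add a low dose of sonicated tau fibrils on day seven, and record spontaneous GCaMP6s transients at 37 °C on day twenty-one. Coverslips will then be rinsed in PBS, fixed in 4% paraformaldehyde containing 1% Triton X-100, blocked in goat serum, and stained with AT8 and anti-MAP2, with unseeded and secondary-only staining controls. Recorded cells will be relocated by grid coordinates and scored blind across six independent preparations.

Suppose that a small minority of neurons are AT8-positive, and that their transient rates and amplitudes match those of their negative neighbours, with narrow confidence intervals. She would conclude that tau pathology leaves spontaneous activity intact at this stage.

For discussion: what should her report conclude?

Before interpreting the matching activity, I need to know what separates a positive neuron from a negative one. AT8 recognises phosphorylated tau, whether soluble or aggregated. Here, though, the fixative contains 1% Triton, so membranes dissolve while crosslinking is still under way. Much of the soluble tau can wash out, leaving insoluble material behind. That is useful for seeing inclusions, but it means a negative cell may have contained plenty of abnormal tau during recording.

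This matters because the neighbours also come from P301S mice and were exposed to the same fibrils. They may carry soluble phosphorylated tau or small oligomers, although results differ between labs on whether extraction hides such tau in seeded cultures. If those species disturb activity, both groups could be equally impaired, and narrow confidence intervals would simply show that they resemble each other. Shared synaptic input adds to the risk, since network bursts can impose similar rates on neighbouring cells. The unseeded staining control supports seeding as the source of the retained signal, but does not supply a healthy activity baseline.

Other concerns seem smaller to me. Triton may extract GCaMP6s, but recording is already complete, and grid coordinates with MAP2 staining should allow relocation. Secondary antibody background is controlled. The slow indicator could miss changes in fine spike timing, although it remains suitable for comparing calcium transient rates and amplitudes. Having few positive cells is not itself a problem when the estimates are precise across six preparations.

I would therefore make one change, which is to narrow the conclusion. Her report should say that, among neurons recorded on day twenty-one in seeded P301S cultures, those with detergent-resistant AT8-positive tau had transient rates and amplitudes similar to neighbours without it, leaving effects of soluble tau and culture-wide disturbance untested. I am quite confident that the broader claim risks false reassurance, because the fixation can hide pathology in her comparison group. I cannot tell from these data whether that hidden tau actually alters activity, and her report should leave that open.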